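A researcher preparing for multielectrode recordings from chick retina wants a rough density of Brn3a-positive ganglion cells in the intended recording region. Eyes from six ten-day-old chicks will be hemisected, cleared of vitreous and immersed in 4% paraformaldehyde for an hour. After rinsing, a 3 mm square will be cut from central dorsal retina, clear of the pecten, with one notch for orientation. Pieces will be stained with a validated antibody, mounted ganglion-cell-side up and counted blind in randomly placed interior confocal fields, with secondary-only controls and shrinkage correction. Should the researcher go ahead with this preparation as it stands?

The quantity required is an approximate local density, so an error matters only if it would alter expectations for the recordings, which means tens of percent or more.

Start with fixation. Chick retina is a few tenths of a millimetre thick, and the ganglion cells lie near the surface exposed by removing the vitreous. Formaldehyde diffuses that distance within minutes. An hour should preserve nuclei and make the tissue manageable without heavily masking the antigen. Antibody must then cross the inner limiting membrane and nerve fibre layer, which is substantial in birds, but the path is still only tens of micrometres. Ordinary permeabilised wholemount staining can cover it, and the dorsal site avoids the thickest axon bundles converging on the nerve head beneath the pecten.

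Next consider sampling. At a density on the order of ten thousand cells per square millimetre, a field 200 micrometres across contains about four hundred cells, giving counting noise near five percent. Discarding a damaged border of half a millimetre still leaves four square millimetres, or room for a hundred such fields. Density does vary across chick retina, but random fields average the gradient within the very region to be recorded, and six birds will show the variation between animals.

Then take orientation. A single notch may leave the two faces of a square ambiguous, but the nerve fibre side is distinguishable from the photoreceptor side, with its oil droplets and any adhering pigment. Focusing through the mount would expose an inversion immediately. The count needs no finer positional information.

Finally, ten percent linear shrinkage would inflate density by about a quarter, which could matter, but correction is already included. Brn3a need not label every ganglion cell, and that does not affect a result defined as Brn3a-positive density.

The researcher should go ahead as planned. It is very likely that this preparation will deliver a figure more precise than the recording work requires.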